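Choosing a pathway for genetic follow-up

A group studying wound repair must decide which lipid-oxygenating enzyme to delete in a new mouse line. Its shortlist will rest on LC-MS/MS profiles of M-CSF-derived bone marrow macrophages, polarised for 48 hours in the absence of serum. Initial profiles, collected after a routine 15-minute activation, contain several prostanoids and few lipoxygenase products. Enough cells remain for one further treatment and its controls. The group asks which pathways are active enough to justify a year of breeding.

A shortlist drawn from these profiles could discard working pathways that were never adequately triggered. The routine activator, calcium ionophore A23187 at 2.5 µM for 15 minutes, is effective in human and peritoneal macrophages but can be weak in polarised mouse marrow-derived cells. Staphylococcus aureus-conditioned medium tends to elicit substantially more cyclooxygenase and 5-, 12- and 15-lipoxygenase products, so it is the better use of the remaining cultures.

First, obtain enough ready-made medium from one batch for the whole experiment, since potency may vary. It should be the clarified, 0.22 µm-filtered supernatant of a laboratory strain in brain heart infusion broth. Match or stratify the mice by sex, allowing for roughly three- to fivefold higher totals from female cells.

Next, replace the medium in each well of a six-well plate with 1.5 mL PBS containing 1 mM calcium chloride. Add 15 µL conditioned medium, giving 1% v/v, and incubate for 3 hours at 37 °C. Treat vehicle wells of every phenotype with 1% uninoculated broth, and incubate a cell-free stimulus blank alongside.

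Move each supernatant into 3 mL ice-cold methanol containing deuterated standards, and assess the viability of the cells left behind. Keep samples at −20 °C for over 2 hours, then centrifuge, acidify, extract on C18 and analyse. For each class, calculate:

Induction = (stimulated amount / stimulated protein) ÷ (vehicle amount / vehicle protein).

Shortlist pathways whose products clearly exceed both vehicle and blank. Do not include 12/15-lipoxygenase merely because cells are M2, as Alox12 and Alox15 transcripts can be undetectable even after IL-4.

The evidence behind this preference is slender, and findings elsewhere are mixed. The longer incubation may itself explain some of the benefit. Verify induction in your own cultures, and titrate dose and duration if it is poor or cells are lost, before ruling out any enzyme.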